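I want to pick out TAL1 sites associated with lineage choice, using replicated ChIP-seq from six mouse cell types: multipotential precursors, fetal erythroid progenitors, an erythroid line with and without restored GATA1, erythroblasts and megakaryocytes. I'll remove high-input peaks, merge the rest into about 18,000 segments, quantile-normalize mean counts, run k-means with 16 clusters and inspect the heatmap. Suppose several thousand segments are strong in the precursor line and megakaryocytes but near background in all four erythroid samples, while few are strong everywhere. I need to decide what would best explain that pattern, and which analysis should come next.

Choosing 16 clusters affects how the segments are divided, and it could split one pattern or hide a small shared group. It cannot make thousands of segments strong in two cell types and near background in four. Counting that pattern directly from the signals, or trying another k, should confirm it.

Unequal ChIP quality deserves a look, because quantile normalization cannot restore missed binding. However, all four replicated erythroid samples would have to fail at the same sites. If they show strong peaks at known erythroid enhancers, that explanation is implausible. Agreement between the precursor line and megakaryocytes also argues against a peculiarity of one line.

The best explanation is that TAL1 occupies a precursor set of elements that megakaryocytes retain and erythroid cells abandon early, consistent with megakaryocytic priming and redirection by partner factors. Absence in the line lacking GATA1 suggests that the loss does not require GATA1.

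Next, compare motifs in these segments with those in erythroid-specific segments, expecting more ETS and RUNX motifs alongside GATA, and check overlap with FLI1, ERG, RUNX1 and GATA2 occupancy. Then test whether nearby genes have megakaryocytic or progenitor functions and lose expression in erythroid cells. That will give you lineage-associated candidates, whose role in the choice itself would need perturbation.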